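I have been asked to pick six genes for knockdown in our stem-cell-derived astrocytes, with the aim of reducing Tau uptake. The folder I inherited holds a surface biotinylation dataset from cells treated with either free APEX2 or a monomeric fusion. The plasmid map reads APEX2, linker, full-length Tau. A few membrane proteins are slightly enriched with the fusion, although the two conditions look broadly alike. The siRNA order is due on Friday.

The usual move would be to sort by enrichment and order the top six, but that assumes the probe bound the cells. This map puts about 27 kDa of enzyme on Tau's N-terminus, which can wipe out surface binding while leaving the heparin-binding repeats intact. The likely explanation is that it hides a membrane-binding region at that end. I could be ranking noise, and I cannot read weak enrichment as a lack of receptors either. The order has to wait.

First, I will clone Tau with APEX2 at the C-terminus. I won't count on a longer linker or extra protein to rescue the old design. I will purify both fusions and the enzyme alone.

Second, I will spare the astrocytes by testing all three on neuroblastoma cells, at equal molarities from 50 to 800 nM. Binding will run for 30 minutes at 4 °C in serum-free medium, followed by cold washes.

Third, I will blot what remains beside the inputs. If I read peroxidase activity instead, I must divide by each preparation's specific activity so that weak enzyme does not look like weak binding.

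Fourth, at every dose I will calculate net binding = fusion signal − free enzyme signal. I want a rising curve. One flat curve suggests tag interference, while two mean I should try untagged Tau before blaming the cells.

Fifth, I will label astrocytes with the fusion that passes, using biotin-phenol and peroxide, and rebuild the ranking against free APEX2.

Finally, I will check candidates by co-immunoprecipitation with Tau lacking the enzyme and by binding to purified ectodomains, then knock them down and measure uptake. I will include heparin, since its effect differs between cell types.

Masking remains an inference, and the orientation evidence covers one tag on full-length monomer in one line. My titration will show whether it holds for our protein.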